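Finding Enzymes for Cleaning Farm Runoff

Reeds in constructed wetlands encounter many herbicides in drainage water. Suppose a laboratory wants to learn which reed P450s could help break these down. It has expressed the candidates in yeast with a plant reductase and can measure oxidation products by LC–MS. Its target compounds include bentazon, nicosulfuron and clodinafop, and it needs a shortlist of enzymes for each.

The natural first move is to choose one assay and check it with bentazon. This can discard useful enzymes, because nicosulfuron products may appear only in microsomes, and clodinafop products only in living cells. Instead, validate each format with an enzyme known to oxidize the compound being tested. Begin nicosulfuron work with microsomes and 1 mM NADPH, using maize CYP81A9 as the reference. Where microsomes are unvalidated for a compound and yield nothing, incubate induced cultures with it for 24 hours and compare their medium with that of empty-vector yeast. Even an abundantly expressed candidate needs this second test before rejection.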